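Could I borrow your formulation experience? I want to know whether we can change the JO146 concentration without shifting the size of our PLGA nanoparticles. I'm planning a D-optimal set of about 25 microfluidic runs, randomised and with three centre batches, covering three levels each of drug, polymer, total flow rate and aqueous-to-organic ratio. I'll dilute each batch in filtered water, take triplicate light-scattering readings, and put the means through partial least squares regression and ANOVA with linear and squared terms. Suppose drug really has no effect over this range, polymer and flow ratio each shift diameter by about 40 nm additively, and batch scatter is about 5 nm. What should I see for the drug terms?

Let's put the model on the board. We have an intercept, four linear terms and four squared terms, so 25 runs leave about 16 residual degrees of freedom. The true effects are additive, so there are no omitted interactions to masquerade as a drug effect.

Could the large polymer and flow ratio effects leak into the drug terms anyway? A D-optimal design need not be perfectly orthogonal, and partial least squares with too few components can spread a little signal across correlated predictors. Here those correlations should be small, and retaining enough components brings us close to ordinary least squares. An ANOVA that adjusts each term for the others separates them properly. Using batch means also gives us the right error term, because the triplicate readings are not counted as independent batches.

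Now we can size the noise. With roughly eight or nine batches at each extreme of drug concentration, the high-minus-low difference has a standard error of about 5 nm times the square root of 2/8, or 2.5 nm. The curvature estimate will have a similar uncertainty, roughly 2 to 3 nm.

So we should see linear and squared drug terms near zero and usually nonsignificant, with each having the ordinary 5% chance of a false positive, while polymer and flow ratio stand out clearly. The fitted change across the drug range should be a few nanometres at most, with a 95% interval of roughly ±5 nm. If that interval fits your size tolerance, you can vary JO146 within the tested range.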